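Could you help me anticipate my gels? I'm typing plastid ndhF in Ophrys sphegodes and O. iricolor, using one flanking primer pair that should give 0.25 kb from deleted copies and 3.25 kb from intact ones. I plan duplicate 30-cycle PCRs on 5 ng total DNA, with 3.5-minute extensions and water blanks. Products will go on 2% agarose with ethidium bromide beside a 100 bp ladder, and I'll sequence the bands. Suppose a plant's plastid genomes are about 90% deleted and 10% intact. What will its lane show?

When two templates share primers, they compete in the same reaction, and any difference in efficiency compounds with each cycle. A 3.5-minute extension is enough to make 3.25 kb, but the 0.25 kb product is still copied more reliably, and its template is less likely to be broken. It also starts with a ninefold advantage. Plastid DNA is abundant, so the short product should drive the reaction to plateau before cycle 30.

The long product binds 13 times as much ethidium per molecule, which would make the bands similarly bright if amplification were equal. However, using illustrative gains of 1.9-fold and 1.5-fold per cycle, the long product falls behind by a further factor of nearly 200 over 22 cycles.

Expect a strong 0.25 kb band, with the 3.25 kb band absent or at best very faint near the top of the gel. The plant will probably look purely deleted in both duplicates, and sequencing the band will agree. To detect intact copies, run a separate short PCR with one primer inside the deleted segment.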